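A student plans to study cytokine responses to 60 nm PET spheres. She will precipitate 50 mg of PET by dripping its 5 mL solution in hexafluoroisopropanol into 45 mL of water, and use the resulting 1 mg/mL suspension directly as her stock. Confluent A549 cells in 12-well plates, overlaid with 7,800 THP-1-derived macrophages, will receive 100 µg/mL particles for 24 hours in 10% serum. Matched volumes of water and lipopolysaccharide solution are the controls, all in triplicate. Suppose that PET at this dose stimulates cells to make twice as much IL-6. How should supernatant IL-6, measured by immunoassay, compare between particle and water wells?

The obvious expectation is twice as much IL-6 in the particle wells as in the water wells. That requires the cells to be equally healthy and PET to be the only difference between them.

However, the hexafluoroisopropanol was never removed. It makes up 10% of the stock, and the tenfold dilution to 100 µg/mL leaves 1% by volume in the wells, roughly 95 mM. At that concentration it disrupts membranes and proteins, and should severely injure or kill both cell types. Although it is volatile, it mixes with water and would act long before enough evaporated. Serum will not neutralise that much, and the water wells contain none.

IL-6 must be newly synthesised, so rapidly dying cells release little. A solvent-matched control would expose the problem but not rescue the response. She should remove the solvent by dialysis or repeated washing, recheck particle concentration and confirm viability.

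As planned, the doubling will not be seen reliably: particle wells will most likely contain less IL-6 than water wells, because of solvent toxicity.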